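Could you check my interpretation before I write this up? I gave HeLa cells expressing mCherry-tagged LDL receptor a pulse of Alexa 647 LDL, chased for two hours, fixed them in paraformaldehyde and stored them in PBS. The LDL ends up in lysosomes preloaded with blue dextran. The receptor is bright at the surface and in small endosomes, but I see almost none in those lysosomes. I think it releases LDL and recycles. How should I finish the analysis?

Your reading is reasonable, and you can analyze the images you have. A dark lysosome can mislead when the receptor carries an acid-sensitive tag such as EGFP, which may stay hidden even after fixation until the cells are permeabilized at neutral pH. Your tag is mCherry, which remains fluorescent at lysosomal pH, so an extra permeabilized set should add little.

Outline the lysosomes using the dextran channel, subtract local background, and measure the fraction of each cell's mCherry and Alexa 647 that lies within those outlines. Use images taken with identical settings, check autofluorescence in untransfected cells, and take cells given no LDL as the receptor baseline. Summarize the values by independent experiment.

If LDL accumulates while lysosomal mCherry stays at baseline, report that the two are sorted apart, with no ligand-induced receptor delivery detected in unpermeabilized cells at two hours. This fits the known recycling of the LDL receptor. To demonstrate its return to the plasma membrane directly, add a standard surface biotinylation recycling assay.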